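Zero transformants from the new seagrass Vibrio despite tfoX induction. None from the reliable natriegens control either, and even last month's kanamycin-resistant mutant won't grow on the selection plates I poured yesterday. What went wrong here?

Yesterday's plates are the likely culprit. An established resistant mutant doesn't need competence to grow, so its failure points to selection. My first bet is too much kanamycin from a stock or dilution error, followed by the wrong antibiotic, then a base medium missing its added salt. The mutant could also be dead if it came from a refrigerated plate, since Vibrio survive poorly in the cold.

Revive the mutant from the freezer and streak it alongside its sensitive parent on yesterday's plates, fresh kanamycin plates and drug-free plates with the right salt. Make a new antibiotic stock and add it once the agar has cooled to about 55 °C. If the mutant fails only on yesterday's batch, discard that batch. If it fails on both kanamycin batches, check its marker and the concentration you originally selected it on. If nothing grows anywhere, check the medium and incubator.

Replate any leftover recovery cultures on the fresh plates, as they may contain perfectly good transformants. Otherwise, repeat with the natriegens control and a no-DNA control. Kanamycin sensitivity varies among Vibrio, so also test the seagrass isolate on about 50 to 400 µg/mL and use the lowest concentration that gives a clean background.

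This run says nothing yet about whether your new isolate is transformable.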